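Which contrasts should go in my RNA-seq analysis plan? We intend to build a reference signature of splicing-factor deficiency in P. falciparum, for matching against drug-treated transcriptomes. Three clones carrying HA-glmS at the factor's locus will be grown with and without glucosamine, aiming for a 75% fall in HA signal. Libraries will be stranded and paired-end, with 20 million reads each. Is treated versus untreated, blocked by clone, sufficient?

Best answer. You'll be naming one end of a contrast "deficient" and assuming that the other is healthy, although both come from an edited background. A contrast gives only the difference between two states. If constructing the system has moved the first, the same difference can describe quite another biological transition.

Imagine that your untreated clones make four times the normal amount of factor. A 75% fall brings them exactly to normal. Your gene list would then describe recovery from excess, and compounds matching it would be wrongly classed as mimicking deficiency. Blocking by clone won't help, since independent clones can share the shift.

That figure is only an illustration, but HA-glmS insertion really can raise RNA and protein in the absence of glucosamine. There is no established mechanism, and no way to forecast direction or size for your gene.

Before making libraries, add the unedited parent with and without glucosamine, and collect at least three biological replicates per arm, matched by developmental stage because editing may alter cycle length. Measure the factor with a native-protein antibody or targeted mass spectrometry. Then specify three further contrasts: untreated clones against untreated parent for the edit, treated against untreated parent for the sugar, and treated clones against treated parent for the proposed deficiency. Give the last that name only if the protein falls clearly below the parental level.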